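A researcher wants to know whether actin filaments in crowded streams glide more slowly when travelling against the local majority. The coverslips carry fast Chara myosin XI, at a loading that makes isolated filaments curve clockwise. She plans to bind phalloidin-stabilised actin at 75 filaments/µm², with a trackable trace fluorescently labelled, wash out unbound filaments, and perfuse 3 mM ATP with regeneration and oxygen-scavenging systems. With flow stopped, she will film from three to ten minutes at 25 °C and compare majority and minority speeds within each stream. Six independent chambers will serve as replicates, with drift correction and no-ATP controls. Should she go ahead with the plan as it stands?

The comparison requires streams that contain filaments moving both ways, so begin with whether these conditions should supply them. At 75 filaments/µm², micrometre-scale filaments meet constantly and should align soon after ATP arrives. Each travels in the direction set by its own polarity, and collisions can align neighbours either parallel or antiparallel. Young streams should therefore include a minority population, which sparse labelling makes trackable.

Next consider the clockwise curvature. At high density, a shared turning bias can wind streams into rotating rings and sort filaments into one direction, eventually leaving no minority to measure. That would undermine a study of mature patterns. However, closing loops and sorting their polarity takes repeated encounters, and should lag behind simple alignment. Filming from three to ten minutes targets the early period. Some rings could appear toward the end, but this would more likely reduce the usable footage than eliminate it, and it would be obvious in the movies.

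The third question is whether such a fast motor will exhaust its fuel once flow stops. Chara myosin turns over ATP rapidly, but 3 mM ATP with regeneration should maintain the supply and keep ADP low for ten minutes. Phalloidin limits depolymerisation after washout, and oxygen scavenging limits photodamage. Any modest decline in speed would also affect both directions together, since they are recorded simultaneously in the same stream.

Last, ask whether something could create a false directional difference. Residual flow or stage movement could favour one heading, but perfusion has ended, drift is corrected, and the no-ATP controls reveal apparent motion. Local variation in motor density is largely shared by the two groups within a stream. Using six chambers as the replicates avoids treating thousands of correlated tracks as independent evidence.

She should go ahead with the plan as it stands. The exact timing of polarity sorting is the least certain element, but it is likely that her window will contain enough opposing traffic to answer the question.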